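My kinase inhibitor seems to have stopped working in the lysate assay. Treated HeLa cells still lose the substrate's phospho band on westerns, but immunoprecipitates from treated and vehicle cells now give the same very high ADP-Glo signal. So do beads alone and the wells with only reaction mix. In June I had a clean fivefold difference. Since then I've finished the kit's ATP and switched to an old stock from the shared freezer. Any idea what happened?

The old ATP has almost certainly partly hydrolysed to ADP. ADP-Glo removes remaining ATP and then turns ADP into light, so any ADP in the stock looks like kinase activity. A high signal from reaction mix alone puts the problem in the reagents, and your westerns show the inhibitor still works in cells. Even a few percent ADP can swamp the signal from an immunoprecipitate.

Replace it with the Ultra Pure ATP supplied with the kit, which Promega also sells separately. Ordinary ATP can carry enough ADP to raise the background even when new. Keep single-use aliquots at -20°C or below, and use the same concentration as in June.

The next possibility is incomplete ATP depletion. The shared stock may be more concentrated than you assumed, taking you beyond the standard kit's 1 mM limit, or the ADP-Glo Reagent may have deteriorated. Check the stock at 259 nm, where a 50 µM dilution should read about 0.77 in a 1 cm cuvette. Less likely, your buffer or substrate has picked up ADP or an ATPase.

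One plate without any lysate should settle it in about two hours. Run buffer alone, buffer with old ATP, buffer with new ATP, and complete mix with new ATP, in triplicate. Allow the full 40 minutes for depletion and 30 to 60 minutes for detection at room temperature. If only the old ATP is high, you have your answer. If both ATPs are high, confirm that the buffer contains magnesium and replace the depletion reagent. If buffer alone is high, or the complete mix stays high with new ATP, remake those components. Leave empty wells around the old ATP to limit light bleeding across.

Before using more samples, check that a 5% conversion standard reads clearly above the ATP-only blank. Then repeat treated, vehicle and beads-only samples together. Rerun anything measured with the old stock, since subtracting such a large background won't recover a trustworthy difference.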